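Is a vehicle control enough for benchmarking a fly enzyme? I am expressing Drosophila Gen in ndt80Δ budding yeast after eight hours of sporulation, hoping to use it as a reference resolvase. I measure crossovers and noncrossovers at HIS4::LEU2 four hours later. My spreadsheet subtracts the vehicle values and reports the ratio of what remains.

**Best answer:** No. Your arrested cells are still making breaks, and Gen probably cuts young intermediates that would otherwise become noncrossovers. Your spreadsheet would then subtract too many, making even an unbiased enzyme seem to favor crossovers.

Move to a REC104-FRB anchor-away strain. Give junctions about seven hours to form, then block further breaks with 1 µg/mL rapamycin. Induce only when products have stopped accumulating, usually an hour later, and confirm that plateau in a rapamycin-only flask. Report crossovers gained divided by noncrossovers gained, both counted from induction within the induced culture.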